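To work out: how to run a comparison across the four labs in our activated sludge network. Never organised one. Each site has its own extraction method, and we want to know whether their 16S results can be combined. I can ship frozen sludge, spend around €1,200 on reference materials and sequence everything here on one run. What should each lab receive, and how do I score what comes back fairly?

I'd send every lab identical, blind-coded samples, have them extract by their usual method, and get the DNA back for one PCR batch and run here. That isolates extraction, though any site planning its own library preps will need those compared later.

Each lab gets:

- Three contrasting sludges in triplicate, dispensed as 2 ml aliquots from continuously stirred batches and randomly allocated.
- Two whole-cell mocks from different suppliers in duplicate, one lot of each, with tough Gram-positives included. Use two because a mock can miss its stated composition for reasons specific to that product.
- Two blanks, plus a form for input amount, kit and bead-beating settings.

That makes 60 extracts. I'll add a DNA mock in triplicate to reveal PCR bias, plus PCR blanks, and aim for 30,000 to 50,000 reads each. Roughly €900 goes on the cell standards and €300 on DNA matching one of them, subject to quotes. Everything ships on dry ice early in the week, with plenty of spare aliquots kept at -80°C.

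We should agree the scoring beforehand, and I'll use one pipeline with lab names hidden. My starting limits would be:

- For accuracy, genera fall within about threefold of their expected 16S proportions for cells, and 1.5-fold for DNA. If every lab severely distorts one cell mock in the same way but recovers the other, we report it and leave it out of the ranking, without tuning lysis to match its label. ATCC's 20-strain cell mix, for example, can give a large Bacillus excess with otherwise sound methods. If both fail everywhere, check the shared steps.
- For repeatability, genus-level Bray-Curtis dissimilarity between replicates stays below about 0.15 at equal depth.
- For agreement, differences between labs are little larger than those between replicates, and well below the smallest difference we want to study. PERMANOVA will show the variance due to lab versus sludge.
- For key groups such as Nitrospira, Microthrix, Accumulibacter and Tetrasphaera, labs agree within about 1.5-fold where abundant.
- For cleanliness, blanks contain negligible 16S by qPCR compared with samples.

Sludge agreement counts most, because a method can pass the mocks and still fail to break up flocs.

If the labs agree, we can combine results with lab as a covariate. An outlier should retry on spares, starting with stronger bead-beating. If differences persist, we adopt one protocol, such as the MiDAS one, or extract centrally, since lab and plant effects can't be separated when each lab handles only its own plant.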